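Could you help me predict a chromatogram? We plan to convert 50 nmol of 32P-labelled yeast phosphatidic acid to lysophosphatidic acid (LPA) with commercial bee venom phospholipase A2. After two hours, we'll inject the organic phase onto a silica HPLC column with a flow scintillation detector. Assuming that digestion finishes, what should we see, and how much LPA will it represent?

Your prediction depends on the product surviving the treatment that makes it. Active conditions often remove more pieces than intended, leaving less of the desired molecule and more of its relatives. Heated electrospray, for example, is meant to ionise sugar-bearing peptides but can also break off their sugars.

Your detachable piece is phosphate. Commercial bee venom enzyme can give monoglyceride, probably because it carries a phosphatase that acts on LPA. Your detector would miss that lipid, and the released label would stay in the aqueous phase. You may well see one peak, but calling it 50 nmol could overstate the yield, and it won't show that fatty acid is the only other lipid.

The evidence is qualitative, so test your lot on your yeast substrate. Count both phases against a no-enzyme control, using butanol re-extraction to tell aqueous LPA from phosphate. Look for monoglyceride with a standard and primuline on a plate developed in hexane/diethyl ether/acetic acid, 60:40:1. Then collect the LPA peak and calculate its amount from its counts and the starting specific activity, corrected for decay.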